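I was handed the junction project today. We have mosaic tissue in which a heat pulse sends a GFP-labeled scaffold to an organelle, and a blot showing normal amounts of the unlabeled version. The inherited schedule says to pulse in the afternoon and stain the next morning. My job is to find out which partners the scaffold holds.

That blot can't promise me rescue. Pulling out labeled molecules could wreck complexes containing unlabeled ones, so I'll stain for both. There is little precedent, so I'll also try different expression ratios.

Morning is too late, since partners can leave and return inside an hour. I'll fix as the pulse ends and every hour afterward, even for partners that look fine in nulls.

I can't trust adjacent GFP-negative cells either, because the disturbance may travel. I'll read cytoplasmic signal row by row in each direction and normalize where it settles to baseline.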